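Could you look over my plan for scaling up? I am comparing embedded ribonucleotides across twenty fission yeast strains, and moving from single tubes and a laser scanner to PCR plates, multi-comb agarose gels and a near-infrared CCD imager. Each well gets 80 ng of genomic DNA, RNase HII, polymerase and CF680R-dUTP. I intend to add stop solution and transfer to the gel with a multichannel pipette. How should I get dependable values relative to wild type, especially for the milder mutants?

The most important change is to put each stopped reaction through a P30 gel-filtration spin column between the plate and the gel. With CF680R-dUTP, you should expect fluorescent impurities that migrate alongside genomic DNA. Good separation from free nucleotide offers no protection, and neither does changing the imager or adding standards. Band intensities come out too high and their ratios are compressed, which could hide your mild mutants.

1. Keep your dye, as its stronger signal suits inputs under 100 ng. Atto680-dUTP calls for 100–500 ng, and some batches need cleanup too.

2. Digest and label in the same well. Give each strain a partner well without RNase HII to account for existing nicks.

3. Add wells without polymerase and wells without DNA, keeping the dye at full strength.

4. Column-purify all of these, collecting the DNA in the flow-through.

5. For each dye batch, load extra controls that bypass the column. The no-DNA lane exposes comigrating material, while the no-polymerase lane also shows anything clinging to DNA. If the purified versions are not close to blank, purify again. Evidence on these impurities is limited to two dyes on agarose, so let this check guide your setup. Omit columns only if the bypass controls are trivial next to your dimmest sample.

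6. Quantify DNA after purification so that uneven recovery does not pass for a strain difference. Using dye standards on each gel, calculate (sample intensity − no-polymerase intensity) / (calibration slope × micrograms in the band). Subtract the partner well's value, then divide by the corresponding wild-type result.

7. Confirm a linear response with blends of ribonucleotide-rich and wild-type DNA, each totaling 80 ng.

Keep the results relative unless you have DNA of known nick density, because the polymerase may add several dyes at each site. Any earlier incorporation values from directly loaded reactions should be repeated or marked as upper bounds.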